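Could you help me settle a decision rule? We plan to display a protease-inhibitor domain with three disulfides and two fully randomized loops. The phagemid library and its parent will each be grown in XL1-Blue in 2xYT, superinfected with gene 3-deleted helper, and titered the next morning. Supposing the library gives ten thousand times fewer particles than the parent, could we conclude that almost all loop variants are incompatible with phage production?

Your rule treats the culture's output as the sum of independent clones, yet these cells can be entered by the particles they make. Wherever products pass between producers, a damaging minority may depress the output of everyone else, and the total stops telling you how many members are bad.

XL1-Blue carries F pili, through which phagemids encoding harmful variants could reach otherwise productive cells. You might therefore overestimate the defective fraction and abandon a useful design. Superinfection can cost several logs with a helical library that packages normally by another route. Reinfection is only a possible explanation, and for your domain and strain the effect itself is a suspicion.

Before concluding anything, superinfect small cultures of parent, library and an equal mixture. Independent producers should give about half the parent's titer in the mixture. Far less would mean that the library suppresses other cells.

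In that event, purify the plasmid pool and electroporate it into an F-negative strain, such as DH5alpha, that already holds the helper genome as a plasmid. Collect three transformants per clone and grow overnight at 32°C, selecting for both plasmids. Use F-positive cells only to clone, recover and titer, and judge your loops after titering this new preparation.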